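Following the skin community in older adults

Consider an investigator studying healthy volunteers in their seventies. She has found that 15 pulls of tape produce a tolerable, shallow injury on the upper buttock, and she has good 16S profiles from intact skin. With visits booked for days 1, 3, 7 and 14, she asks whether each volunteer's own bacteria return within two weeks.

Injury depth and reference depth are separate choices. A deep reference is needed because, after two weeks, the community tends to resemble the deeper stratum corneum more than the surface. The new wound seems the natural source, yet about 15 strips leave no detectable bacterial DNA. Any profile obtained there is likely to be contamination, against which even recovered skin looks abnormal. About 10 strips usually leave enough to sequence.

Laboratories do not all find the same pattern, and older skin may differ. The investigator should therefore run qPCR at 0, 5, 10 and 15 strips and adopt the deepest level that consistently exceeds air-exposed blanks.

If the usual counts hold, she prepares three 2 cm² patches on one buttock with 0, 5 and 10 strips, swabbing each immediately. On the other, she strips four patches 15 times and reserves one for each visit, so that sampling cannot disturb later regrowth. She then plots weighted UniFrac distance over time against each volunteer's own surface and deep references.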